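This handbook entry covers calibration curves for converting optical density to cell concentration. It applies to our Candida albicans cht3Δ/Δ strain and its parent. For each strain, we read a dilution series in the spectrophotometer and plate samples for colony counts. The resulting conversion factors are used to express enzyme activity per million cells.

The usual YPD broth culture leaves this mutant clustered, so colonies undercount cells and activity per cell comes out too high.

1. Grow both strains on Winge agar for 24 hours at 30°C, because the separation defect depends on growth conditions.
2. Restreak identically for 14 hours to obtain fresh, matched growth.
3. Wash directly into PBS, since broth could restore clustering.
4. Confirm mostly singles and budding pairs microscopically, because the supporting evidence is thin.
5. Prepare calibration and assay samples alike, so that the conversion applies to both.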